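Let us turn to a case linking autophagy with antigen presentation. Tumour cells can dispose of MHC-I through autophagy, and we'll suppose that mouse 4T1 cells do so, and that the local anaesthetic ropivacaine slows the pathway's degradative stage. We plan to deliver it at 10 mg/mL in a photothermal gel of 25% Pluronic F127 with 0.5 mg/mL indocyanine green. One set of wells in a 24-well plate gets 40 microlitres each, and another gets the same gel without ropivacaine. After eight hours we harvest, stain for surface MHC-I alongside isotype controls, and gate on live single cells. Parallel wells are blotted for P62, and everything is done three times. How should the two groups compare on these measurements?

The obvious reading is that both measurements should rise with ropivacaine. P62 is itself consumed by autophagy, so slowing degradation lets it accumulate. MHC-I that would have been destroyed is also spared, leaving more available to reach or return to the surface. Eight hours is a reasonable interval for both changes to begin showing.

We might wonder whether the indocyanine green could undo this, since cells can take up the dye and it might disturb their lysosomes. Assuming 0.5 to 1 mL of medium per well, full release would give roughly 20 to 40 µg/mL of dye and 1.5 to 3 mM ropivacaine. That is a substantial dose of a weak base that can collect in acidic compartments, whereas the dye is generally well tolerated at such levels without illumination. Our protocol has no laser step to drive heating or appreciable oxidant production.

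More decisively, both sets of wells receive the same dye in the same Pluronic. Any modest effect of either shifts the baseline for both groups. To erase the difference, the dye would have to block degradation so completely that ropivacaine had nothing left to inhibit, and we have no reason to expect that from unilluminated dye at this dose.

For the readout, we compare median MHC-I fluorescence among live single cells, using the isotypes to gauge nonspecific binding, and normalise P62 to a loading control across the three repeats. We cannot predict exact fold changes, and the surface shift may be moderate after only eight hours, but the straightforward expectation holds. The ropivacaine wells should show higher surface MHC-I and a stronger P62 band than the wells given gel without the drug.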